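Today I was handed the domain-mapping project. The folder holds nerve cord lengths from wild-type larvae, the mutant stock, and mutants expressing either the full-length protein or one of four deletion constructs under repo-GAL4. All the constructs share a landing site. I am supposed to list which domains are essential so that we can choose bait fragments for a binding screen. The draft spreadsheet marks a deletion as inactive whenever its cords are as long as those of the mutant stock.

I should measure mutants carrying repo-GAL4 alone before classifying any domain. That insertion disrupts repo and can itself stretch a mutant cord, so an "inactive" construct might be working well enough to cancel the extra length. I would then pick baits for the wrong reason.

I don't know whether our mutant responds this way. I'll raise driver-only mutants (D) beside each construct group (R), with the same driver chromosome and reporter, and calculate D − R with confidence intervals. Comparing each deletion's shortening with that of the full-length protein will show which deletions lose activity.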